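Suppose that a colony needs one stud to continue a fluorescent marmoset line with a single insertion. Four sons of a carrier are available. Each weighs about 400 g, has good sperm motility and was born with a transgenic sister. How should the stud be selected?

The handiest evidence, fluorescence, is one step removed from the thing required, a gene. A durable signal may leave its source and be counted elsewhere, as when dye escapes from light-damaged mitochondria and shines on in other membranes, exaggerating mitochondrial labelling.

Here there is another possible source, because marmosets acquire blood stem cells from their littermates. The sister's immune cells might deposit protein on sperm, although this is unproven. Limited evidence shows that roughly a third of a non-carrier's sperm can score positive after careful gating while his sperm DNA tests negative.

Carriage must therefore be established before any ranking. Deplete skin fibroblast cultures of blood cells by freezing, thawing and regrowing for at least five days. Test fibroblasts and sperm by PCR beside known positives and negatives, and select a male with the transgene in both.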